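The usual Arabidopsis assay for growth inhibition by the immune elicitor flg22 makes responsive breadseed poppy look insensitive. In liquid medium with 1% sucrose, refreshed partway through, seedlings of most cultivars show no clear inhibition, and an occasional cultivar responds inconsistently. In sucrose-free medium left unrefreshed, the same cultivars reliably end up about a quarter lighter than their controls, still a weaker effect than in Arabidopsis. Arabidopsis responds under the sucrose protocol, so as a positive control it verifies the peptide but cannot show that the conditions suit poppy.

Why the protocols differ is not established. Sucrose itself may mask the response, but refreshing could also weaken it or add noise. Make both changes together: leave out the sucrose and do not replace the medium.

The following setup works. Grow seedlings for 2–5 days on solid Murashige and Skoog (MS) medium with vitamins and 1% sucrose, under 16-hour days at 23–25 °C. Move them to 24-well plates holding 500 µL per well of sucrose-free liquid MS with vitamins, plus 5 µM flg22 or water. After 5–7 days without refreshing, weigh at least eight seedlings per treatment. Compare each cultivar with its own water control, and repeat independently.

Retest any poppy negatives or cultivar differences obtained under the sucrose protocol. If you need to know whether sucrose is responsible, compare flg22 and water with and without 1% sucrose side by side, with the same MS strength and no refreshing.

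If growth still shows no response, check the reactive oxygen burst, using luminol on adult leaf discs or Amplex Red on seedling roots. Both detect flg22 responses in poppy, whereas luminol on whole sucrose-grown seedlings misses them. Do not rely on callose staining either, because it fails to separate flg22 from water in adult leaves, leaf discs and seedlings of responsive poppy.

Working Arabidopsis protocols need no change. Whether the problem extends to other species, elicitors or sugars is open, so compare the two protocols whenever you adapt the assay.

For poppy, use sucrose-free, unrefreshed treatment medium. Do not call a cultivar insensitive unless it fails both that assay and the reactive oxygen check with peptide you know is active.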